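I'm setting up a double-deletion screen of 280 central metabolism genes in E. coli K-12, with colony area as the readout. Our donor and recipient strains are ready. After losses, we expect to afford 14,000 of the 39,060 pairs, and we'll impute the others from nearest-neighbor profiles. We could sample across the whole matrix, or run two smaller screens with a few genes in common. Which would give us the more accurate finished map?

At 36% coverage, try a third layout, in which a random reference set gets complete profiles. Neighbors are recognized through partners they share, and under scattering that count falls with coverage squared: 280 × 0.36² is about 36. Two barely overlapping screens leave very little for comparing genes across them.

First, find a comparable dense map if you can, and repeatedly hide 64% under both the scattered and reference layouts. Laboratories disagree about the benefit, and the overlap explanation remains unproven.

Unless that check favors scattering, pick 52 genes by lottery and pair each with all 279 others. You will use 52 × 228 + 52 × 51/2 = 13,182 measurements and have 52 shared partners. Put the remaining 818 into random pairs among the other genes, used solely to test prediction accuracy.

Order neighbors by root mean squared score difference. Linearly regress each measured score on 35 others: five between each gene and its partner's nearest neighbors, and 25 between the two neighbor lists, going further down wherever data are absent. Be most cautious about positive interactions and genes unlike any reference.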